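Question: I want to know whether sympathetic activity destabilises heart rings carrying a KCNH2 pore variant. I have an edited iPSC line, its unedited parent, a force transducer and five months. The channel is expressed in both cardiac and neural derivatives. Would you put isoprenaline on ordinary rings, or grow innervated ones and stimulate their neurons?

Best answer: People will warn you about differences between donors, but your lines share a background.

I'd look harder at replacing a living input with a drug. When a test never loads the faulty component, the whole system can pass as sound. Mice whose eIF2α mutation is covered by a normal transgene seem fine until acute cellular stress kills them, probably because the rescue meets only everyday needs.

Your unloaded component would be the nerve, and you could wrongly clear the variant. KCNH2 variants can make sympathetic neurons themselves hyperactive. Although evidence covers few variants, isoprenaline regularises mutant tissue, while neuronal activation unsettles it even under propranolol.

So grow the innervated rings, allowing twelve weeks. Fuse day-40 variant sympathetic organoids to four-week rings and culture them for six more weeks, with parental tissues alongside. After a baseline, add 100 nM atropine, since the organoids include cholinergic neurons, then 30 µM nicotine. Analyse interbeat variability in the first 30 seconds.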